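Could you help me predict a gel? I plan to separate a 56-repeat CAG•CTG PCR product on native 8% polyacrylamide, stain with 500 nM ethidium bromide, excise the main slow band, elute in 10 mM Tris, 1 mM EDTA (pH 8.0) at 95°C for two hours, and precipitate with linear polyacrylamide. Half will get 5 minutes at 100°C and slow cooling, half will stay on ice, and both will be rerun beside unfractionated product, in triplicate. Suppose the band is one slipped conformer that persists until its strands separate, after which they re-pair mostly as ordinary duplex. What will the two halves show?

The molecule begins as two complementary strands paired out of register, with repeat hairpins looped out. It survives electrophoresis because rearrangement requires breaking many base pairs. Staining exposes it to reversibly bound ethidium, but by the stated assumption it keeps its structure while its strands stay together, so it should reach the excised slice intact.

It then enters 10 mM Tris, 1 mM EDTA at 95°C. With so little salt screening its phosphates, a fragment of a few hundred base pairs at roughly 65% GC melts at around 75 to 85°C, as a rough estimate. Buffer and ethidium carried in the slice would have to raise that by ten degrees or more to protect it, which is unlikely after dilution, especially as heat weakens dye binding. Within minutes the strands separate, and they spend nearly two hours apart, losing all record of their original register.

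As the eluate cools, each strand may briefly fold on itself before meeting a partner. Precipitation adds salt and concentrates the DNA, favouring re-pairing then and on resuspension. Under the stated assumption, the result is mostly ordinary duplex. All this happens before the sample is divided. The half on ice therefore preserves already reannealed DNA, while the half at 100°C simply melts and reanneals again.

The two halves should look essentially alike, each showing mainly the fast, ordinary duplex band aligned with that in the unfractionated lane, with little of the original slow band. Faint re-formed slipped species may appear in both, and the iced half may retain some single strands if reannealing was incomplete. This would not show that the conformer is inherently unstable, because the unmelted control has been lost. To see the intended contrast, elute by crushing and soaking at 4°C to room temperature in buffer containing salt, and precipitate without heating or overdrying. The iced half should then stay slow while the boiled half converts mostly to duplex.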